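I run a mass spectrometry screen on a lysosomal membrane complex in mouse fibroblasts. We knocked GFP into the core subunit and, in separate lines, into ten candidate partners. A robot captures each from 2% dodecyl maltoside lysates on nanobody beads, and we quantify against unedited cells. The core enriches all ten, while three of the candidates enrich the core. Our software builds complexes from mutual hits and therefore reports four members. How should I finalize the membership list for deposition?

Turn off the requirement for mutual hits. A mass spectrometer only sees what survives capture, just as a blot does, and bona fide subunits can be recovered as prey yet fail as bait. Count a return hit in a protein's favor and treat its absence as neutral. Then let native migration drive the list.

Begin with crude membranes, and find mild solubilization conditions in which the core forms a crisp complex band on native PAGE. Without an intact complex, this plan will not work. Run the ten candidate lines beside the core line and blot for GFP.

Put unedited cells on every blot. Antibodies can produce large bands resembling complexes, as anti-HA sometimes does, and one such band would make all eleven lines seem to match.

Give particular attention to candidates with no matching band. At 2%, detergent may extract a member from an otherwise stable assembly. Compare core and candidate at 2%, 1%, 0.25%, 0.08% and 0.05% before relabeling anything. Make a new knock-in at the other terminus only if the band remains absent.

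Confirm the captures in both orientations with negative controls, using partner antibodies or a second tag. Blot roughly 1% of the input, use 3–10% of the eluate to verify capture, and devote the remainder to the partner.

Deposit as members the proteins with repeatable co-migration plus specific recovery in at least one orientation. Those that only co-migrate are provisional. Those that only co-purify, even at low detergent, are associated.

Resolve uncertain entries by knocking down a known subunit and looking for loss of the candidate's native band or reduced abundance. Run a denaturing blot too, as assembly and total amount can change independently.

Tightly held clients may still qualify, and experience across laboratories is inconsistent. Check the workflow on an established subunit of your complex, if one is available, before applying it to the rest.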